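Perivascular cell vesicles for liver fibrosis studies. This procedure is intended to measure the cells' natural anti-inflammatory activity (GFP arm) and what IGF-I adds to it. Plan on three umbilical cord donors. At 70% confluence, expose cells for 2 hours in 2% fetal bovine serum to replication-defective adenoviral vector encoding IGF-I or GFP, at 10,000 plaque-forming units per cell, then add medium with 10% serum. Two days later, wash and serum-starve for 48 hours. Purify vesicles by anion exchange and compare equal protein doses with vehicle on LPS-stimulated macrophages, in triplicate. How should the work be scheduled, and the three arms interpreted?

I first ask what separates the GFP arm from vehicle. Besides native vesicles, it carries the consequences of 10,000 plaque-forming units per cell. Such cells are usually transduced at tens to hundreds, and physical particles commonly outnumber infectious units by roughly tenfold or more. Even without replication, I would expect this dose to cause substantial stress and probably cell death, worsened by serum starvation. The harvest would then include altered vesicles and apoptotic debris, which can itself suppress macrophage responses to LPS.

I also doubt that purification removes residual vector. Washing helps, but adenovirus is vesicle-sized and binds anion exchangers, and dying cells can release retained material. With this input, even a small carryover could stimulate or transduce macrophages. Vehicle controls for none of this.

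Would these effects cancel between IGF-I and GFP? Only partly, I think. IGF-I promotes survival, whereas heavy GFP expression adds stress, and the two stocks may differ in particle-to-infectivity ratio. Equal protein could therefore contain quite different proportions of vesicles and debris.

As written, the GFP arm cannot measure natural activity, and the IGF-I difference could reflect healthier producer cells. I would first check whether 10,000 is a units error, then spend about a week titrating roughly 10 to 300 plaque-forming units per cell, choosing the lowest dose with good expression and preserved viability through starvation. I would also add untransduced cells from every donor.

For each donor, I would transduce in parallel on day 0, wash and starve on day 2, and harvest and purify on day 4, checking viability, particle counts and vector carryover. The macrophage assay can follow on days 5 to 6 with buffer-matched vehicle. Untransduced versus vehicle then measures natural activity, GFP versus untransduced measures the vector's effect, and IGF-I versus GFP measures what IGF-I expression adds, with three donors as the biological replicates.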